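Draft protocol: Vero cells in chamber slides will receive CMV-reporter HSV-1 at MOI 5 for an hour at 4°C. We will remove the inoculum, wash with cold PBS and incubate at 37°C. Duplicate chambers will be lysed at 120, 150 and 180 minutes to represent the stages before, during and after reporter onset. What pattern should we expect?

Leftover virus might seem likely to start late infections, but the wash removes unbound inoculum. The weaker assumption is that a common launch fixes the time of a later milestone. Wherever the journey varies in length, arrivals straggle.

With warming as the launch, onset will stretch over some three hours. Your "before" sample will contain expressing cells and your "after" sample silent ones, understating the transition. Stricter entry, even at the nucleus, leaves most of this spread, which probably develops after the genome arrives. Change dose and temperature as follows.

1. Bind at about MOI 20. This compresses the earliest onsets, although MOI 5 already infects almost every cell.
2. After washing, add one volume of ice-cold medium and then immediately four volumes at 42°C.
3. Hold at 39°C throughout, as this narrows onset most, and keep matched mocks alongside.
4. Verify the improvement over 37°C with a native viral gene, because this reporter is heat-responsive.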